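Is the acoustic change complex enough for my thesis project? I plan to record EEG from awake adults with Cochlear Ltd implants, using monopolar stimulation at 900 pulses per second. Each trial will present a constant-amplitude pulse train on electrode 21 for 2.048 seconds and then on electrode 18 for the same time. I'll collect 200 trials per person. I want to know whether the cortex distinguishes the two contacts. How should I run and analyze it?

Best answer: Balance the loudness of the two electrodes first. The change complex, a cortical wave evoked by a transition, also responds to a jump in loudness, and you want it to reflect the change of place.

It is the right measure here. It does mislead when adults with these devices hear 40-Hz amplitude modulation on one apical electrode at 25–75% of the dynamic range. There, 200 trials usually show no change complex, although at 50–75% most users have neural activity locked to the modulation. Your trains have constant amplitude, however. There is no modulation to follow, and electrode discrimination is a suitable use of the change complex.

1. Set a comfortable level on electrode 21, and have the listener adjust electrode 18 until the two sound equally loud.
2. Present your 200 trials with no gap at the switch, since a gap would evoke its own response. Keep the listener awake with a silent film.
3. Record from the mastoid opposite the implant, referenced to Cz. Channels on the implanted side carry much more electrical artifact.
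4. Remove pulse artifact as you normally would, and cut epochs aligned to the switch.
5. Discard the ten trials with the greatest peak-to-peak amplitudes, and low-pass filter the rest at 14 Hz.
6. Choose a post-switch window covering the N1 and P2 waves before viewing the data. Reduce each trial to mean voltages in a few consecutive time bins.
7. Compute Hotelling's T² = n × m′S⁻¹m, where n is the number of trials, m is the vector of bin means and S is the covariance matrix across trials. With p bins, compare (n − p)T²/[p(n − 1)] with an F distribution having p and n − p degrees of freedom, at 0.05.

Report a significant result as evidence that the cortex registered the switch, and run the project with the change complex as your outcome.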